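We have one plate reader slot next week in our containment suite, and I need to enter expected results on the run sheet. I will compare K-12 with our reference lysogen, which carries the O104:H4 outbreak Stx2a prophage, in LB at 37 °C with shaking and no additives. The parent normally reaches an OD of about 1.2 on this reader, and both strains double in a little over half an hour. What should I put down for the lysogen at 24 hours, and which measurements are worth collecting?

Put down roughly 0.12 to 0.36, or 10-30% of the parent. Expect the curves to overlap until about the onset of stationary phase, when the lysogen peaks and declines. This prophage apparently induces even in plain LB, so predicting yield from doubling time can overshoot severalfold. The evidence covers few strains and does not extend to all Stx2a phages or aeration conditions. Treat this run as your pilot, and measure uninduced phage release with it.

Read the plate throughout, then report doubling time, peak OD, final OD, and fractional loss (1 − final/peak).

Keep samples of the exponential starter and final whole culture for qPCR. For each, subtract a chromosomal reference Ct from a phage gene Ct. The final difference minus the starter difference is ΔΔCt, and the fold increase is 2^(−ΔΔCt). A steep increase accompanying the OD decline supports induction. Add viable counts across the decline, and check survivors for the prophage by colony PCR.

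Before blaming metabolism for low yield in any other medium, repeat both the curve and the qPCR there.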